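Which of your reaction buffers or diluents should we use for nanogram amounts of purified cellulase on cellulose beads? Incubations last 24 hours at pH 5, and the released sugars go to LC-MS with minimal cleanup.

Use 10 to 20 mM ammonium acetate, adjusted to pH 5.0 with acetic acid. It buffers well there and is volatile, so it suits LC-MS. I can't confirm the composition of any particular supplied buffer or diluent, so check its data sheet or make this fresh from LC-MS grade reagents. Avoid citrate, phosphate and sodium salts, and especially diluents containing Tween, Triton, PEG or much glycerol, which suppress ionisation and raise the background.

At nanogram levels, the main risk is losing enzyme to plastic over 24 hours. Use low-binding tubes and include about 0.05 mg/ml of high-purity BSA in both the dilutions and the reaction. Afterwards, spin out the beads and pass the supernatant through a prerinsed 10 kDa filter, which removes both BSA and cellulase. Rinsing matters because the membranes often carry glycerol. For HILIC, you can instead add three volumes of cold acetonitrile and spin, though longer oligosaccharides may be partly lost.

If you must inject with no protein removal, omit the BSA and dilute the enzyme immediately before use, adding it last to the beads. One comparison with and without BSA will show whether this costs you activity.

Wash the beads in the reaction buffer beforehand and run a 24-hour no-enzyme blank, as they can shed enough sugar to obscure a small signal.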